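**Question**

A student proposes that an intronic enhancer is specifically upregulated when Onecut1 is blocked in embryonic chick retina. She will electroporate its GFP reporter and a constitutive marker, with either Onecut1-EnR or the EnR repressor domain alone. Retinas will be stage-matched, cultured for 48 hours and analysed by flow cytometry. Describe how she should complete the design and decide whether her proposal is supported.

**Model answer**

Enhancer activity varies with embryonic age, but stage matching removes that as a difference between the starting groups.

The weakness is that her claim concerns one target, whereas her manipulation acts on the whole cell. A control lacking the active part of a treatment lacks its general consequences as well as its specific ones. The difference between treatment and control therefore contains both.

Onecut1-EnR can raise even unrelated enhancer reporters about two- to fourfold relative to EnR alone, perhaps through nonspecific activation or increased differentiation. Her comparison would count this toward the intronic enhancer's response, and could support her proposal falsely. An enhancerless reporter may show essentially nothing in either group, giving false reassurance.

She should add a reference enhancer from an unrelated retinal cell type, ideally several. Each must use the same backbone and give countable signal at 48 hours, and Onecut1 must not specifically control it or its cell type. Every reporter is tested with both effectors, in about four biological replicates in each of two independent experiments.

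For each reporter, she divides the mean percentage of marked cells expressing GFP with Onecut1-EnR by the mean with EnR alone. Her proposal is supported only if the intronic enhancer rises significantly and its fold change clearly exceeds the reference's in both experiments. A rise resembling the reference's must be reported as indistinguishable from background, however small its p-value.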